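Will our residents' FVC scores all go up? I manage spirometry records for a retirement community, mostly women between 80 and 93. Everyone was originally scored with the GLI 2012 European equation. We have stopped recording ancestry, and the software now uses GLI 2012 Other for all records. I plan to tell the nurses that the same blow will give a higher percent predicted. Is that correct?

Yes. The direction can reverse when a pooled reference is refitted with constant group weights while the group mix changes with age. That apparently explains why GLI 2023 predicts more FVC than the 2012 European equation beyond about 78 in women and 91 in men, lowering scores there.

Your software uses GLI 2012 Other, which averages the four groups and retains their shared age curve. Its prediction stays below the European one at every age. Multiply each old score by European prediction / Other prediction, and tell the nurses to expect a rise.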